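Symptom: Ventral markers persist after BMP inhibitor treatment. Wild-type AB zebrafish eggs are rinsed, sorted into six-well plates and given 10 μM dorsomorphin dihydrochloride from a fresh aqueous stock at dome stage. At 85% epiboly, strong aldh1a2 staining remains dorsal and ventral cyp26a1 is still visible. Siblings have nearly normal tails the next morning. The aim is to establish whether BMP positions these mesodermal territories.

Likely cause: The chorions were still on at dosing. Intact embryos reportedly respond much less to this treatment, so normal staining cannot rule out a role for BMP. The chorion probably restricts drug access, though that is untested.

Remedy: Remove the chorions first and keep the same dose.

1. Make a 10 mM stock in water and freeze aliquots at −80°C.
2. Line dishes with 1% agarose in E3, because bare embryos tear on plastic. Keep the layer thin or pre-equilibrate it with drug.
3. Around 3 hours post fertilization, place all embryos, including controls and spares, in 0.5 mg/mL pronase. Stop as soon as gentle swirling collapses the first chorions.
4. Rinse three times in E3. Keep embryos submerged and use a wide, fire-polished glass pipette.
5. At sphere to dome (4–4.3 hours), move about 30 embryos, with minimal liquid, into 5 mL of E3 plus 5 μL of stock. Substitute water for controls.
6. Incubate at 28°C in darkness until 85% epiboly.
7. Fix overnight in 4% paraformaldehyde at 4°C, wash, and store in methanol.

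Verification: Dorsalization should be moderate. Look for strong aldh1a2 spreading towards the ventral midline and loss of ventral cyp26a1, disregarding its marginal and anterior neurectodermal domains. Unfixed siblings should be elongated at early somite stages and have tail defects at one day. If the response stays weak, confirm that chorions were off before dosing. Only then consider more drug, which risks off-target effects.

Limits: The handling precautions are customary rather than tested requirements. The chorion effect is one laboratory's unquantified finding for this salt, dose and stage, and may not extend to free-base dorsomorphin in DMSO or other inhibitors. To check it, split a clutch four ways, intact or dechorionated and drug or vehicle, and score how often and how strongly embryos are dorsalized.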